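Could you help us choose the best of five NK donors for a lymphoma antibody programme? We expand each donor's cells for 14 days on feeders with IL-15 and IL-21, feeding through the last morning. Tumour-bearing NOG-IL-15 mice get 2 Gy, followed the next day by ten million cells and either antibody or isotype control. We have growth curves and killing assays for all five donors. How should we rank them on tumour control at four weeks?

Your ranking depends on keeping every donor's mice in the experiment. Cells harvested straight from cytokines can cause weight loss within 24–48 hours, and irradiation worsens it. Some donors cause drastic losses, so humane removals could leave you ranking selected survivors.

Grow surplus cells, wash every culture on day 12, and reseed without any cytokines, including IL-15, until injection on day 14. Resting can prevent the reaction while preserving engraftment and antibody-dependent activity. At harvest, recount viable cells and check against an unrested aliquot that CD69 has fallen and CD16 persists.

Your 2 Gy is probably too much for NOG-IL-15 mice. Start at 0.9 Gy on culture day 10, and confirm that dose on your irradiator.

Support for this schedule is limited and labs report mixed results, so first pilot each donor beside irradiation-only controls, weighing daily.

Then rank donors by tumour burden with antibody relative to their own isotype group, reporting every removal. Count human NK cells in blood weekly, because large differences in engraftment may explain part of the ranking.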